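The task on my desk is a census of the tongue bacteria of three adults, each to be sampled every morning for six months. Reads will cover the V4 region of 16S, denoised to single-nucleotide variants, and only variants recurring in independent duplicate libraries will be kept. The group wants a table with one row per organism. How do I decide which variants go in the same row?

Random PCR errors could pad the census, but denoising and the duplicate libraries should deal with those. The harder matter is that I have to reassemble wholes from parts measured after the wholes were broken up. It is tempting to group parts that keep fixed proportions. Yet proportions describe populations, and can be held steady or disturbed by things unrelated to what was packaged with what.

My parts are 16S copies and my wholes are cells. Two genera living in the same patch of tongue may track within counting noise, and combining them would lose an organism and hide an association. Two real copies may wander, probably because resident strains carry them in different proportions, and splitting them would invent both. I know of no error rate for either mistake.

I therefore cannot take a flat ratio with memoryless residuals as proof of one cell, or autocorrelation as proof of two. Correlation within each person, in counts and proportions, will only supply candidates. I will classify both members against an oral reference, then record each one's best full-length match in whole genomes of both taxa and their relatives.

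Tight covariation plus exact matches at separate loci in one genome earns a single row, which I will check against the genome's copy ratio. Variants fitting different taxa get two rows if their mismatch to each other's genomes far exceeds the usual 1% or less between copies. Close variants never found together stay unresolved, since draft assemblies often collapse rRNA copies, and I will give the census both ways.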